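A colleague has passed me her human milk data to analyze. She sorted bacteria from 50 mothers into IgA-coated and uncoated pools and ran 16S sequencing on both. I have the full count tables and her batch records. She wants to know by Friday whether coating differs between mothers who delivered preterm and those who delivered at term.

Rarefying alone won't settle this, because unequal depth between a mother's two pools can leave its mark on IgA scores afterward. While the counts are still raw, I'll store rel_depth = log2(coated reads / uncoated reads). Its effect is poorly characterized, so I'll test it against the score profiles by PERMANOVA. Then I'll model each taxon as score ~ preterm + rel_depth + batch + age, and send her results with and without that term. Should the groups barely overlap on it, I'll tell her we cannot distinguish biology from depth.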